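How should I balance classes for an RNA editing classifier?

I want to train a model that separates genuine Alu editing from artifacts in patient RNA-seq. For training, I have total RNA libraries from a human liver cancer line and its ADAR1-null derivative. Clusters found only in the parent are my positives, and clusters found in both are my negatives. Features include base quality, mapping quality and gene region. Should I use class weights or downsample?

Best answer: Fix the labels before choosing either, because your negatives probably contain genuine editing. ADAR1-null cells retain nuclear ADAR2, which can maintain close to half of clustered Alu editing across many transcripts. Most of that is intronic, so your model could learn that "intron" means "artifact" and still score well in cross-validation.

Get libraries from cells lacking both enzymes. For each parental cluster, compute the edited fraction, G/(A+G), at the same reference adenosines in every genotype. Positives are clusters that lose at least 85% of that fraction in the double knockout, however they behave without ADAR1 alone. Negatives are those that barely change in the double knockout. Withhold intermediate and thinly covered clusters, then set class weights from the new counts.

If you cannot get those cells, use reproducibly reduced clusters as ADAR1-dependent positives. Take negatives only from demonstrated genomic variants or misalignments, and leave other persistent calls unlabelled.

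Labs disagree on how much editing survives ADAR1 loss, so test your derivative by calling clusters in it directly. A surplus of A-to-G/T-to-C over C-to-T/G-to-A indicates real surviving editing.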